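When does a little progress count as success? I've been reading about fly larvae that make too little moulting hormone. Extra cholesterol can carry them through one moult, probably because their weakened enzymes still work slightly, and then they stall. Calling that rescue confuses starting a journey with finishing it, which any early endpoint invites.

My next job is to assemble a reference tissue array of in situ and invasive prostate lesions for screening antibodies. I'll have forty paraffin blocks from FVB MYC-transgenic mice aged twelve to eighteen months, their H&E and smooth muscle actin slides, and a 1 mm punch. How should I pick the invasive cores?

Picking bare glands would be my version of counting the first moult. In these mice, cribriform lesions often lose nearly all their muscle while still pre-invasive, with basal cells in place. I'd fill the invasive rows with precursors, and a good invasion antibody would seem to fail.

Before punching, I'll stain fresh sections for keratin 5 or p63, with benign glands as controls. A carcinoma core must show infiltration and no basal cells at all, checked on another level. Apparent microinvasion gets a separate row. I'll hunt for it at the cribriform borders where it starts, expecting quieter nuclei than in ordinary intraepithelial neoplasia.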